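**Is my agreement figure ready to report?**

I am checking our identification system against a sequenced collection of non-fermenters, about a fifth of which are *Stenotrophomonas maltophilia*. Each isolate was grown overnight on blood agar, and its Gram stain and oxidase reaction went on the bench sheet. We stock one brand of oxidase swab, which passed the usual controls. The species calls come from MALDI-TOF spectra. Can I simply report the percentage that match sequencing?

Blaming any mismatches on your swabs would be a mistake here. Oxidase products can disagree on *S. maltophilia*, which matters when software such as MicroScan's includes the entered result in a biotype code. One positive can then change the species, so you would verify the product on several isolates and confirm suspect positives with another brand.

Your identifications come from MALDI-TOF spectra, which need no oxidase entry. Go ahead and divide the matching identifications by all isolates tested, multiply by 100, and list wrong and missing identifications separately.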